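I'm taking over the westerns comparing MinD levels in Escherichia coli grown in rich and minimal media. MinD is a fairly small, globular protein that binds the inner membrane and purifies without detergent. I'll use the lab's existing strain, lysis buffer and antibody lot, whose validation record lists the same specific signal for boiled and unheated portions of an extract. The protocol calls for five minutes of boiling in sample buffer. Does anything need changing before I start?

A protein like this makes me think of H. pylori ComFC, whose native band vanishes after boiling with at least one antibody. That is why I'd compare heated and unheated aliquots for an untested membrane-associated target. Here, though, the validation record already covers that comparison for my protein, extract and antibody, and heating loses nothing. Skipping it would only give proteases more opportunity. I'll boil the samples from both media for the usual five minutes, load equal amounts of protein, and quantify MinD as the protocol says.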